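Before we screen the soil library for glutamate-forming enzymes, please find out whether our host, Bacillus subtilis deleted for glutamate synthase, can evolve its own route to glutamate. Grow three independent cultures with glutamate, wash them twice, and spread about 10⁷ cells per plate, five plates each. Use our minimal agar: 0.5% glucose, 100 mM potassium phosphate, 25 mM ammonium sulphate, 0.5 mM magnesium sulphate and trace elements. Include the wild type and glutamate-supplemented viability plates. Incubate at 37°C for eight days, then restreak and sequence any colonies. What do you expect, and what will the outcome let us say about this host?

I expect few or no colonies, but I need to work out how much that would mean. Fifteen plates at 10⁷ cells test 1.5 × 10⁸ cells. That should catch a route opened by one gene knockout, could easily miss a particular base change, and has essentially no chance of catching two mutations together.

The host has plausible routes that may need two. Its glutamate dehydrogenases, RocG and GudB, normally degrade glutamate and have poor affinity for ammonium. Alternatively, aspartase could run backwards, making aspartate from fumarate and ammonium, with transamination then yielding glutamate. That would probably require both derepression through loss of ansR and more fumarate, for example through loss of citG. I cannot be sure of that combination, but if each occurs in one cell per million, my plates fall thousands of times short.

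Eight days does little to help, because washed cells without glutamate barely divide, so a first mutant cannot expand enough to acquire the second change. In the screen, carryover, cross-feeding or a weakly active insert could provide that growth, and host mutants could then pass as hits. Those odds, however, assume that a single mutant cannot grow, which depends on the medium. Is a recipe that suits the native pathway also adequate for a substitute? The wild type captures ammonium with high affinity by spending ATP, so its growth cannot tell me. A degradative enzyme running backwards relies on substrate concentration to push it, and 50 mM ammonium may be too little. With several times more, one mutation might suffice. That is only a possibility, but it is cheap to test.

I will spread the same washed cultures on the standard agar and on versions with 75 and 150 mM ammonium sulphate, including the wild type at each level to check tolerance. Over the eight days I will pick colonies for restreaking and sequencing. I expect few or none on the standard recipe and a better chance on the others. Confirmed suppressors would identify host routes that could mimic library hits, while empty plates would speak only for the ammonium levels and cell numbers tested.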